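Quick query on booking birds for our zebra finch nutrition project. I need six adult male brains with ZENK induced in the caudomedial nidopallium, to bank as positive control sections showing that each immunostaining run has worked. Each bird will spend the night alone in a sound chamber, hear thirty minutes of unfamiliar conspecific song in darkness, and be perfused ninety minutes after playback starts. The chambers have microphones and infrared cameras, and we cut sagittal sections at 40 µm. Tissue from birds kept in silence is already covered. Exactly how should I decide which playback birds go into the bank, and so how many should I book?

The job of these sections is to show that a staining run worked, so what matters is that each banked brain contains plenty of ZENK protein in the caudomedial nidopallium. Unfamiliar conspecific song after a quiet night is a strong, dependable stimulus, and perfusion at ninety minutes sits comfortably within the protein peak.

A male might sing or call back, and your microphones would let you exclude him. But singing drives ZENK in song nuclei such as HVC and Area X, while the auditory response to playback remains. That would complicate a comparison of hearing with vocalizing, but it does no harm to a positive control, and darkness makes singing unlikely anyway. A bird might instead doze, although half an hour of unfamiliar song should rouse him, and stillness on infrared video is a poor guide to whether he listened. Neither behavior gives you a useful reason to reject a brain.

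Habituation would matter if the songs were familiar, which they are not. Differences in induction between birds are also tolerable, because you need obvious labeled nuclei rather than a calibrated count. The region lies close to the midline, and sagittal cutting at 40 µm gives a useful series from each hemisphere.

That leaves an outright failure, such as a silent speaker or a very poor perfusion. Both are uncommon, and their consequences would show directly in stained tissue alongside your silent controls. They hardly justify committing extra animals in advance.

Book six males and bank every bird that receives the playback, whether or not he sings, calls or sits still. Before relying on each brain, stain one medial section to confirm clear nuclear labeling above your silent tissue. I am confident in the induction, and expect all six to qualify.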